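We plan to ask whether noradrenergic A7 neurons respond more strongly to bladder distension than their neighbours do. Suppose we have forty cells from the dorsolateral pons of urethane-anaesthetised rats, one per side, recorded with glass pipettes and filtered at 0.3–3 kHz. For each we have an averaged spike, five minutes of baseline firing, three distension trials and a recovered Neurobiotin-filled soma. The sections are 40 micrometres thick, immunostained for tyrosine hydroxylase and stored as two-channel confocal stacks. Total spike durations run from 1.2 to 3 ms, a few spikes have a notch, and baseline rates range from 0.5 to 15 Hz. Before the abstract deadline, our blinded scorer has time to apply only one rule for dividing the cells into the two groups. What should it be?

Each of the forty cells has a waveform, a firing rate and a recovered soma in tissue stained for tyrosine hydroxylase. The groups are meant to differ in transmitter, so we should ask which record comes closest to showing that.

Spike duration is quick to score, and noradrenergic neurons tend to have broad spikes. Yet a cutoff near 1.2 ms admits nearly everything, one near 3 ms admits almost nothing, and we have no assurance of a natural gap between them. Width and notching also depend on pipette position and the 0.3–3 kHz filter.

Baseline rate has a further drawback. A cell at 0.5 Hz can show a huge percentage increase, whereas one at 15 Hz may have less room to rise. Sorting by rate could therefore manufacture a difference in responsiveness. Sorting by the distension trials would be circular.

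That leaves the stain, which could mislead in its own ways. Tyrosine hydroxylase also marks dopaminergic and adrenergic neurons, but positive somata in the A7 region are reasonably read as noradrenergic. Antibody could fail to reach the centre of a very thick section, but at 40 micrometres it has at most 20 to travel from either exposed face, which is ordinarily manageable. Much thinner sections would probably gain little.

A stained neighbour lying above the filled cell could look like double labelling in a projection, but confocal planes separate them. A very bright fill might leak into the other channel, although nothing described suggests that it has. Finally, with only one cell per side and every soma recovered, there is little risk of matching a recording to the wrong neuron.

The rule should be to call a cell noradrenergic A7 if its Neurobiotin-filled soma in that region contains cytoplasmic tyrosine hydroxylase signal above local background, and to count the rest as neighbours. Have the scorer judge this in individual optical planes, with all the physiology hidden. I am confident that this is the best division available, even though an occasional weakly stained cell may be misplaced.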